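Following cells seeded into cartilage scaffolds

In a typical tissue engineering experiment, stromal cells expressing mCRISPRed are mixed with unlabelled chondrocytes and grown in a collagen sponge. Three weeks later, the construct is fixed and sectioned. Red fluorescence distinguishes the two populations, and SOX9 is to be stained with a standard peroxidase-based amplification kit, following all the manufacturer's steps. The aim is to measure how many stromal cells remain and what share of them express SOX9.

The reporter should dictate the detection chemistry. Peroxidase kits generally begin with a hydrogen peroxide block, which quenches large Stokes shift red proteins. After 15 minutes in only 0.3% at room temperature, LSSmScarlet variants can go entirely dark, and the more tolerant mCRISPRed may lose about half its signal. Weakly labelled stromal cells would then be mistaken for chondrocytes.

The best remedy is to omit peroxide and visualise SOX9 with a secondary carrying a far-red dye.

Where amplification is indispensable, try it unblocked, and judge endogenous activity on a section developed without HRP conjugate. Tyramide buffer itself supplies roughly 0.0015–0.003% peroxide, so use a brief reaction. Should background demand a block, identify stromal cells with a validated antibody against mCRISPRed, raised in a different species from the SOX9 antibody.

Evidence on peroxide tolerance is limited and gives no safe dose. Verify the chosen procedure on matched fields at fixed settings, with a buffer-only control, using retention = (cell intensity after − background after)/(cell intensity before − background before). The number of detectable cells must also hold steady.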